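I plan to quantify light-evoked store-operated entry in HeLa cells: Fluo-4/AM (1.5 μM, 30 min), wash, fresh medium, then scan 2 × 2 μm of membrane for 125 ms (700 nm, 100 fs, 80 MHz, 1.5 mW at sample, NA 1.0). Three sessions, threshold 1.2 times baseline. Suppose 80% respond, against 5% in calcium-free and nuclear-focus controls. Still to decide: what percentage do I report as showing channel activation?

Let's start with what the assay assumes. Reading a Fluo-4 rise as channel opening works for chemically stimulated cells because their membranes stay sealed. With a femtosecond laser we need to check that assumption, since a hole would also give a response that needs external calcium and disappears when we focus on the nucleus. Neither control separates the two.

So we work out the dose. Dividing 1.5 mW by 80 MHz gives about 19 pJ per pulse, and at NA 1.0 the peak intensity is roughly 10¹¹ W/cm². Deliberate poration with this kind of laser usually takes tens of milliwatts parked on one spot for tens of milliseconds. We have a tenth of that power or less, spread across a patch, and the damage depends steeply on intensity because it requires several photons. The shorter wavelength narrows the margin somewhat, but HeLa cells have no heavy pigmentation to close it. Holes in most of the cells are therefore unlikely. Propidium iodide exclusion would be an easy confirmation.

Next we ask what the name store-operated assumes. In the standard assay we empty the stores first and then watch entry. Here, the near absence of responses in calcium-free medium suggests that the light releases little stored calcium, so it may open channels without depletion. That affects the label but leaves the count alone. To name Orai1 specifically, we would want the response to disappear with a selective blocker or knockdown.

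We report 80% of scanned cells as responding at the 1.2-fold threshold, with the 5% control rates alongside, and channel activation is the reasonable reading at this dose. If we want a background-adjusted figure, the excess is 75 percentage points, which tells the same story. We should describe it as light-evoked calcium entry until the channel's identity has been tested.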